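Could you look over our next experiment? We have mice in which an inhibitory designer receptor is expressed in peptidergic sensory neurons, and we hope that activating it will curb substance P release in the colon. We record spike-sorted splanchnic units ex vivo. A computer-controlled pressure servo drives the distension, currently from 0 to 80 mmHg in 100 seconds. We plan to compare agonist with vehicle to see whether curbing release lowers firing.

Reprogram the servo first. Your current waveform is unlikely to recruit detectable substance P, however well you sort the units. Suppressing release could therefore change nothing. A longer, stronger distension should give you up to about a third of the response to remove.

Set a slope of 12 mmHg per minute, which reaches 120 mmHg in 10 minutes, and add atropine and nifedipine at 10 µM apiece. Begin with two runs at that slope that stop at 40 mmHg. Once they match, introduce agonist or vehicle and keep it present for one full run.

For each unit, report 100 × (rate − resting rate) / (peak increase in run two). Average within each colon before comparing areas under the curves.

Give a third group 10 µM aprepitant. The approach rests on little evidence, obtained with pump filling, so this checks that your servo recruits NK1 signalling. Keep both the long duration and the high pressure, because nobody should assume that either suffices alone.

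Finally, monitor compliance and try your short waveform in other preparations. If the agonist inhibits that too, suspect reduced excitability.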